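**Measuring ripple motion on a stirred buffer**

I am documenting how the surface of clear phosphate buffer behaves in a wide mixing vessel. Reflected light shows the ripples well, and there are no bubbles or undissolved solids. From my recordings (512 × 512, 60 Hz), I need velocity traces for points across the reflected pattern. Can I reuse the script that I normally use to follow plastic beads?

Yes, but change three settings. For Kanade-Lucas-Tomasi tracking, **raise the window to around 129 × 129, cut the pyramid to one level**, and loosen the forward-backward cutoff to around 8 pixels. Unlike beads, ripples continually reshape and lack clear boundaries, so small or default windows can snap onto the wrong crest. A broad window takes in many crests, and one level discourages distant mismatches. A bead-style cutoff could discard most of your traces. You will sacrifice fine detail, and these values are only a first guess, so replay the tracks to check for leaps.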